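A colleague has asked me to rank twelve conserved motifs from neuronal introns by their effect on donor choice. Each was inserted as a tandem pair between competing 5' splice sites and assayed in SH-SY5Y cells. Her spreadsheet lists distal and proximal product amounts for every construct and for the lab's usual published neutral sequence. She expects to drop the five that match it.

Above all, I need a baseline from six to nine unrelated, length-matched controls, screened through their junctions for conserved intronic motifs as well as exonic enhancers and silencers. Her usual sequence may have passed only the exonic checks and could suppress the intron-proximal donor, making those five equally active. Screening misses some active sequences, which is why I want several.

I'll get triplicate values of distal / (distal + proximal), set aside and report controls shifting as their motifs predict, and rank against the remainder's average, minding their scatter. The five stay until then.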